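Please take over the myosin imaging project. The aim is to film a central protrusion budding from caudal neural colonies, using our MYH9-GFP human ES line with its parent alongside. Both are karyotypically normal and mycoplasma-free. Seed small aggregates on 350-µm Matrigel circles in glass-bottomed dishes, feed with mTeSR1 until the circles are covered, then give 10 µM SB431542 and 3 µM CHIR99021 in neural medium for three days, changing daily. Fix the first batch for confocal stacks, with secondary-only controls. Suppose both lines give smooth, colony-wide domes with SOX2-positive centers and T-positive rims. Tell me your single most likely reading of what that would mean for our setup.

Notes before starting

I would have the expected arrangement of fates with the wrong shape. My first suspect would ordinarily be the tag, since GFP on myosin IIA could disturb the contraction needed to pinch out a bud. But the parent makes the same dome, and both lines are healthy, so I need something shared by the cultures.

Could I be missing a bud in the stacks? Fixation shrinks tissue, and confocal signal fades with depth, so heights could mislead me. Still, a central protrusion should leave a shoulder or neck above a flatter surround, and neither artifact easily turns that into a smooth curve from edge to edge. Failed induction also fits poorly. A T-positive rim around a SOX2-positive center says that CHIR is acting and the cells sense the boundary. SOX2 alone doesn't prove neural identity, though, and crossing a staining threshold says little about how much force a rim produces.

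What I keep returning to is starting when the circles are covered. Coverage stops increasing at confluence while cell number keeps climbing. Aggregates land unevenly and can thicken before they reach the edges, and early circles go on growing in mTeSR1 while I wait for the rest. A covered circle could therefore hold a thin sheet or an already crowded mound. Local budding plausibly needs a spread, anchored outer zone that confines the rising center. If all 350 µm are packed at induction, three more days of growth could lift the whole colony, while the exposed edge still turns on T. Simple delay is possible, but then I would expect a small central thickening within a flat margin.

My reading is that our colonies are too crowded when induction begins, so radial patterning succeeds but the mechanics give a dome. I put that at roughly even odds, ahead of any single alternative. Before filming, I would induce one batch at staggered, earlier starting points, counting nuclei in sister colonies at each start.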